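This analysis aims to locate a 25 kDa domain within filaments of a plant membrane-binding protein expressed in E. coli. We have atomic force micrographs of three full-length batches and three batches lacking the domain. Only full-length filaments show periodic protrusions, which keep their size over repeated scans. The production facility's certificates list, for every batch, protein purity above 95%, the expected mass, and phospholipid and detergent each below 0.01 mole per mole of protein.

The usual approach assigns a protrusion to the domain whose deletion removes it, which can mislead when that domain carries bacterial lipid through purification. Here, every batch of both constructs contains far too little phospholipid or detergent to build a protrusion at each repeat, so we will use standard deletion mapping.

We will measure protrusion spacing and volume, correct for tip broadening, and treat batches as replicates. At 1.2 nm³ per kDa, the expected volume is about 30 nm³. If the measurements are compatible, we will assign the protrusions to the domain.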